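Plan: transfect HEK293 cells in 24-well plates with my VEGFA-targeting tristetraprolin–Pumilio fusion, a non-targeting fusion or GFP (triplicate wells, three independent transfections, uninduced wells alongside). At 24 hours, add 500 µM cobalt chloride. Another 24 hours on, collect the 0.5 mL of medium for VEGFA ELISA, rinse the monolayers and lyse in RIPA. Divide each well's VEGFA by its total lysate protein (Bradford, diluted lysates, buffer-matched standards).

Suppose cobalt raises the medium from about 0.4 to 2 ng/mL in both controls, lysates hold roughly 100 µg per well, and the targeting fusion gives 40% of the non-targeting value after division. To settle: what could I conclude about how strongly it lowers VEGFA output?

Could induced VEGFA add enough to total protein to shift the denominator? At 2 ng/mL in 0.5 mL, a well has secreted 1 ng, against 100 µg of lysate protein, or one part in 100,000. That VEGFA also leaves with the medium before lysis. Even if the cells retained a hundred times as much as they secreted, it would be only 0.1% of the lysate, well below Bradford pipetting error. The division therefore works as intended, adjusting for the amount of cell material per well.

Induced controls give about 10 pg of VEGFA per µg of protein, so the targeting fusion gives about 4 pg/µg, equivalent to 0.8 ng/mL at the same protein content. The non-targeting fusion matches GFP, which ties the reduction to targeting. I'll calculate the ratio within each transfection and report the spread across the three.

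The targeting fusion lowers secreted VEGFA per unit of cell protein by about 60%, or 2.5-fold, relative to the non-targeting fusion over 24 hours of cobalt induction.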